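A control that acts in the treatment's direction takes away part of the effect I am trying to see. Today's reading offered two examples.

In light-driven disinfection, bare roughened plastic can remove many bacteria from water, probably because they stick to it. Coated with a light-activated dye, it removes few in darkness. Subtracting the bare plastic's loss therefore undervalues the killing.

In tissue imaging, certain sensors report tension as longer-lived fluorescence. A version missing one anchor should feel no pull, yet can read longer than the intact sensor, possibly because its shape changes. Subtraction then gives negative tension.

Both controls were designed to be zeros, and both need testing against something else. Now for my own job.

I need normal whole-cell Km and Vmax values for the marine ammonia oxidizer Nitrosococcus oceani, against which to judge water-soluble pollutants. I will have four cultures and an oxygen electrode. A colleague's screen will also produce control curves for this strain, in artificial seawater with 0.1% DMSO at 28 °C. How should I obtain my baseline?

Borrowing those curves would make DMSO my bare plastic, a possible source of loss present only in the reference. If it slows oxidation, a mild pollutant could look harmless, or even stimulatory, like the sensor's negative tension. Unlike the microscopist, though, I can get a true zero simply by leaving something out.

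In Nitrosomonas europaea and Nitrosospira multiformis, 0.1% DMSO can lower Km and Vmax together by around 10% to a third, with growth unchanged. Nobody knows why, and findings vary between labs, so I can only suspect it in my organism. I will measure the baseline without solvent, running half of each washed culture alongside in 0.1% DMSO, up to saturating ammonium at the same pH. I will borrow the screen's curves only if the 95% intervals for both paired parameter ratios sit within my 10% tolerance.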